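To build spider family trees, researchers need many gene sequences. Specimens left for years in 95% ethanol seem hopeless as RNA sources, yet can supply thousands, probably because dehydration preserves enough fragments to piece together.

Tuberculosis DNA extracted in alkali also seems doomed, as library preparation requires paired strands. Some such extracts sequence well after clean-up, though the reason is unknown. Each sample holds more usable material than people assume.

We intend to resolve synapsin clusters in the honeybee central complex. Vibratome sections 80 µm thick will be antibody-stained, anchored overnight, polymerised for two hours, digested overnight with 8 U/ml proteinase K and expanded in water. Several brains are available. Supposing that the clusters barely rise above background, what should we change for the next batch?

Once again, a damaging treatment invites us to dismiss whatever is left, when modest remnants often satisfy a detector. The digested gel resembles the old spider or the alkaline extract, and antibody binding is the test that seems pointless. Leaving it untried could cause resolvable clusters to be abandoned.

Keep the digestion and add a second antibody round after it. In bee brain this can improve signal substantially, perhaps because epitopes become exposed or fresh secondary finds retained primary. Rinse the protease out with PBS and incubate in anti-synapsin at 1:50 for two days at 4 °C. Wash, follow with secondary at 1:250 for another two days in the cold, and wash again before expanding.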